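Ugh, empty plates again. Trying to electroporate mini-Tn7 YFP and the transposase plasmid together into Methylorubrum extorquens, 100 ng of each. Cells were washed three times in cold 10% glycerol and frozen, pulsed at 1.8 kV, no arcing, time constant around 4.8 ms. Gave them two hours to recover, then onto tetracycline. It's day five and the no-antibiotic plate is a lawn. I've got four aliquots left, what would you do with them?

I'd spend two aliquots on a better attempt and a positive control, and save the other two. Most likely you're just short of events. Two nonreplicating plasmids have to enter the same cell and then transposition has to occur, so 100 ng of each is very little. Your pulse looks fine, and the lawn shows that cells survived, though not that they're competent.

Give the first aliquot 500 ng to 1 µg of each plasmid, desalted and in under 5 µL total. Give the second 100 ng of a replicating tetracycline plasmid such as pCM62 or pCM80, ideally prepared from Methylorubrum if you also want to bypass restriction. Keep the same pulse, add 1 mL of medium immediately and shake at 30 °C for four to six hours. Plate dilutions of the control. Pellet and plate half the Tn7 recovery, then the rest next morning. Use 10 µg/mL tetracycline and keep the plates dark for a week, since light degrades it. Keep your current plates a few more days too.

If the control gives thousands of colonies and Tn7 gives none, either co-delivery is still too rare or one plasmid is wrong. Digest or sequence both before using another aliquot, checking that the helper carries tnsABCD. If the control is also poor, suspect the cells and make a fresh, dense batch from mid-log culture to use that day. Overly harsh selection is less likely, and you can test it by also plating the control on 5 µg/mL alongside untransformed cells.

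If that round fails, switch to conjugation, provided both plasmids carry oriT. Put each into a pir-positive mating strain such as S17-1 λpir, mate with your recipient overnight on nutrient agar, and select on methanol minimal medium with tetracycline, where E. coli can't grow. Confirm colonies by PCR across the glmS junction, because single-copy YFP can be faint.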